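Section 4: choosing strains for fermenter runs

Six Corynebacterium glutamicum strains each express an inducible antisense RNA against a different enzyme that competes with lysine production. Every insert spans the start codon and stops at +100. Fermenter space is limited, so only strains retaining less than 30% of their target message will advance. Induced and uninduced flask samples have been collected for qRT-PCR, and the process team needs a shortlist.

Eligibility will be scored as 2^(−ΔΔCt), induced relative to uninduced after reference normalisation, using one primer inside the targeted region (+10 to +30) and one beyond it (+160 to +200). This pair measures continuity through the binding site without amplifying antisense or plasmid. Conventional downstream assays could eliminate our best strains, since the remainder of a silenced transcript may stay abundant.

Laboratories differ on whether this happens, so each gene will also receive a downstream assay as a check. Its value will be listed separately and will not disqualify a strain.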